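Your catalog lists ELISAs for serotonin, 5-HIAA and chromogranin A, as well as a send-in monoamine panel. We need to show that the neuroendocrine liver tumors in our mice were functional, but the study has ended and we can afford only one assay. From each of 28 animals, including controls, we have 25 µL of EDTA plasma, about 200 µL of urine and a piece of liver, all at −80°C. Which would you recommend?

I would send the urine for the monoamine panel, provided it covers both serotonin and 5-HIAA within your budget and sample volume. Although 5-HIAA is the standard marker in patients, in mice with serotonin-producing liver tumors it can stay near control levels while urinary serotonin rises. This varies between models, so check both against your controls. The panel is also the better choice if you don't know which amine the tumors make.

Otherwise, I would use the serotonin ELISA on the urine, accepting that a negative result on one marker cannot rule out secretion. Your 200 µL should cover duplicates, though check the kit's sample volume and sensitivity in mouse urine.

Your plasma leaves little room for repeats, and its serotonin is easily distorted by platelet release. Chromogranin A supports neuroendocrine identity and tumor burden but does not establish hormone secretion, while liver serotonin shows content rather than release.

Reserve about 20 µL of urine for creatinine, which costs very little and corrects for differences in urine concentration, and compare groups on log(analyte/creatinine). For the ELISA, all 28 samples fit in duplicate on one plate with standards and controls. If the strips are removable, first test one control and one heavily affected animal at two dilutions, budgeting wells for a second curve, since urinary serotonin can be low even with tumors. Aliquot at the first thaw and protect from light.

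Either way, keep the liver frozen for later confirmation.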